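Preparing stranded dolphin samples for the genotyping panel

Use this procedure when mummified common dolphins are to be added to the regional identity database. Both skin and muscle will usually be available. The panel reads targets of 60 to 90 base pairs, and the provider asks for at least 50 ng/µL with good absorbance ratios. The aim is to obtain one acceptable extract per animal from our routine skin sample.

Mummified dolphins yield more and purer DNA from skin, but longer DNA from frozen muscle. That length advantage varies between labs and deserves a local check for long targets. This panel's targets are short, so skin is right.

1. Store skin in 96% ethanol, which preserves its DNA better than freezing.
2. Disrupt it well and digest overnight before column extraction, because it breaks down slowly.
3. Measure concentration and absorbance ratios, because these determine acceptance.
4. Submit the skin extracts that meet the provider's limits.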